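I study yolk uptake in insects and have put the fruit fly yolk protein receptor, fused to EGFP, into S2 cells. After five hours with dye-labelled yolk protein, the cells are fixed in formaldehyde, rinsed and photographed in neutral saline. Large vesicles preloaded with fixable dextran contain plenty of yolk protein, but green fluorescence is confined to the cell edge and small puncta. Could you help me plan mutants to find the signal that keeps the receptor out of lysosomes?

Your cells go from fixative to microscope without any permeabilization, so exclusion from lysosomes is not yet established. Acid dims EGFP severely, and a neutral rinse after fixation may leave it invisible. Even a tag on the cytoplasmic tail can meet acid once it is sorted into intraluminal vesicles.

Hold off on cloning and prepare sister coverslips, including some without yolk protein and some without the construct. Fix them in 4% paraformaldehyde for 15 minutes. Expose half to saponin at 0.25 mg/mL in neutral PBS for 20 minutes at room temperature. Photograph everything in neutral buffer at one exposure and display range, then measure green intensity above background in the dextran vesicles. Using dextran for both groups avoids confusing late endosomes with lysosomes.

Should those vesicles turn green, the tag was entering them all along, and the premise for your mutants needs revisiting. Should they stay dark, use an antibody against the receptor and inhibit lysosomal proteases before accepting exclusion. The basis for this precaution is slim, and retained acid remains a hypothesis, so let your coverslips decide whether it applies in fly cells.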